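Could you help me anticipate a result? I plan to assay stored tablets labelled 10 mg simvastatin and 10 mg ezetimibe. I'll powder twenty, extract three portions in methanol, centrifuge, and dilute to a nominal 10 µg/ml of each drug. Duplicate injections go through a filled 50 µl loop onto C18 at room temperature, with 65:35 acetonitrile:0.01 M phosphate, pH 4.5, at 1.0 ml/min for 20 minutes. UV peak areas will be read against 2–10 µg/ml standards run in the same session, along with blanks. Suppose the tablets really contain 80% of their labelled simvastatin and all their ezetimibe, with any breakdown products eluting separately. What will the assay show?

Peak area is proportional to concentration for each drug, so the result depends on samples and standards being measured alike. Could variation in injection, flow or detector response upset that? A filled loop fixes the injected volume, and a working isocratic system typically repeats areas to roughly 1%. Room temperature changes may shift retention slightly, but these peaks should be well separated, with ezetimibe early and simvastatin much later. Standards run in the same session share the instrument's conditions, and duplicate injections reveal any scatter. These fluctuations are far too small to create or hide a 20% deficit.

Both drugs extract readily into methanol, and the separated breakdown products will not add to either parent peak. The diluted extracts will therefore contain about 8 µg/ml simvastatin and 10 µg/ml ezetimibe, within and at the top of your calibration range respectively.

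The assay will show about 8 mg simvastatin per tablet (80% of label) and about 10 mg ezetimibe (100%), give or take roughly two percentage points.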